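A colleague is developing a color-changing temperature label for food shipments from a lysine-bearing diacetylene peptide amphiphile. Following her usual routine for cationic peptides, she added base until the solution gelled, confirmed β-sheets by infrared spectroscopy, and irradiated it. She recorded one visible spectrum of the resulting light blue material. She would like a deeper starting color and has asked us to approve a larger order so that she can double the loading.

The order should wait until she knows whether her gelation step is limiting the color. Adding base removes charge from this peptide, much as acid does from a carboxylate-bearing one. That can strengthen assembly while leaving the diacetylenes poorly placed to react. Her infrared spectrum cannot exclude this, because peptides with clear β-sheets may barely polymerize.

She should prepare roughly 5 mM solutions without added salt at pH 5, 7 and 9, plus her present gelling pH. Samples that remain liquid belong in the screen, as they may already hold reactive fibers. Under identical illumination, she should record spectra from 30 seconds through 60 minutes and integrate each between 400 and 700 nm. She can then narrow the pH around the largest area, checking that the 640 to 530 nm absorbance ratio is high, since the label must start blue. These readings do not give absolute conversion.

The packing explanation is an inference, and experience with acidic peptides cannot locate a cationic optimum. Her own screen should decide, repeated with any salts in the final label.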